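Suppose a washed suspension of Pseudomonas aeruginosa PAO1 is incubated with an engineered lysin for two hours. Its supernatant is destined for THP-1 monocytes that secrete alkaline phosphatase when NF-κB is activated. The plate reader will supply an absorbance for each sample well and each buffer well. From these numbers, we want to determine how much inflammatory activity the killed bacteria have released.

Each reading arises from background plus whatever stimulus reaches the well. In the linear range, unfiltered fold activation over buffer is U = 1 + S + A, where S comes from filterable material and A from larger matter, possibly lysin-bound aggregates. A 0.22 µm filter leaves F = 1 + S, which approaches baseline if A dominates. Therefore measure U, first confirming that lysin-neutralized samples yield no colonies on plates. Measure F alongside only to estimate the share lost, (U − F)/(U − 1), provided U clearly exceeds 1. Evidence for this model is sparse, so check each enzyme.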